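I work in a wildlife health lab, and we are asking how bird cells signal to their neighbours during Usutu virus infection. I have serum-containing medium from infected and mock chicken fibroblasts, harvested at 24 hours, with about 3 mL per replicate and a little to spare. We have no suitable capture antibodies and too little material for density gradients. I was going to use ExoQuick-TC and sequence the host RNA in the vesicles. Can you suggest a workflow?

Flavivirus particles precipitate alongside vesicles but withstand heat less well. Direct precipitation would add virion RNA to your infected samples, wasting reads and possibly contributing host sequences that software cannot distinguish from cargo.

Treat infected and mock medium identically. Clarify at 5,000 × g for an hour at 4°C. Add RNase A to 1 U/mL, with no detergent, and only then incubate for an hour at 56°C. The enzyme must be waiting when the virions open, because heating by itself leaves some viral RNA behind. Spin out denatured protein at 3,000 × g for 15 minutes at 4°C, add ExoQuick-TC to the supernatant, and lyse the well-drained pellet in strong denaturant.

This rests on limited West Nile evidence, so use your spare medium first. Compare no treatment, heat, and heat with RNase by plaque assay and Usutu RT-PCR. Full treatment should turn both from positive to negative, and containment continues until inactivation is confirmed. Because some cargo may be lost, also check vesicles by electron microscopy and compare a few host RNAs in treated and untreated mocks.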